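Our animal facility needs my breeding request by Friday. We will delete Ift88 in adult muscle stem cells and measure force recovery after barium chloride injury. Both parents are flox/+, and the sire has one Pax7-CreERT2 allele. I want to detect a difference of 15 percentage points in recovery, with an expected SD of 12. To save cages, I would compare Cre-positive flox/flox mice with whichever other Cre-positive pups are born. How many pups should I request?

Request about 88 pups, and reserve the control places for Cre-positive +/+ littermates.

For 80% power at 5% significance, n ≈ 16(SD/difference)² = 16(12/15)², which rounds up to 11 per group. Each required genotype makes up one eighth of pups, giving 8 × 11 if you use both sexes. Give both groups tamoxifen and normalize force to each mouse's baseline.

Taking whichever siblings are available would make about two thirds of your controls flox/+. Losing a single Ift88 allele can leave stem cells less often ciliated and impair repair, so these mice narrow the gap you are trying to detect. If they show a fraction h of the knockout deficit, your 15 points become 15(1 − 2h/3). At an illustrative h of 0.5, that is 10 points, requiring 2.25 times as many mice per group.

The real h is not well known. To check it, run some spare heterozygotes as a separate group and divide their shortfall from +/+ by the knockouts' shortfall.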